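**Use molecular sieves to load ω-amino acids in acetic acid**

Unprotected aliphatic ω-amino acids load directly onto indole aldehyde resin by reductive amination in acetic acid/methanol. Molecular sieves make loading about three times as efficient as trimethyl orthoformate does. Orthoformate seems the better drying agent because acid can attack sieves, but choosing it sacrifices loading. Acetic acid looks unsuitable because it protonates amines, yet it works. In practical experience, these amino acids dissolve poorly in the usual dichloromethane or THF.

Why sieves do better is unknown. One untested explanation is that orthoformate consumes amine or aldehyde. Another is that the sieves act as a base, freeing more amine.

Use 5 g of 3 Å sieves per 150 mg of resin (0.122 mmol), suspended in 5 mL of anhydrous methanol. Add 2.43 mmol of amino acid, fully dissolved in 7.5 mL of glacial acetic acid, and shake horizontally at 37 °C for 18 hours. Decant the resin suspension, rinsing the sieves with the same supernatant to recover trapped resin. Add 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol to the suspension and stir for 18 hours at room temperature. Use a vented tube in a fume hood, because hydrogen evolves and HCN can form, and collect liquids as cyanide waste. Wash out all sieve dust with methanol.

The costs are extra handling and a twentyfold excess of amino acid. The solvent ratio, amounts and early sieve removal work, but are not established as optimal.

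The method is established for C4–C16 ω-amino acids on this resin at 150 mg scale, although the gain may differ between chain lengths. Within that range, no preliminary comparison is needed.

For other resins, primary amines or scales, compare sieves with orthoformate on duplicate portions, keeping everything else equal. Wash out dust, Fmoc-protect, wash, dry and measure Fmoc release per gram against unloaded resin. If sieves win by clearly more than the spread between duplicates, use them. If orthoformate gives adequate loading that is similar or better, keep it. If both load poorly, check solubility, resin and reductant. This comparison detects a gap without identifying its cause.

Keep orthoformate when a soluble amine already loads well. Choose a near-neutral solvent for very acid-sensitive groups such as trityl esters, and standard ester loading for anchoring through the carboxyl. To anchor poorly soluble ω-amino acids to indole resin through their amine, use acetic acid/methanol with sieves.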